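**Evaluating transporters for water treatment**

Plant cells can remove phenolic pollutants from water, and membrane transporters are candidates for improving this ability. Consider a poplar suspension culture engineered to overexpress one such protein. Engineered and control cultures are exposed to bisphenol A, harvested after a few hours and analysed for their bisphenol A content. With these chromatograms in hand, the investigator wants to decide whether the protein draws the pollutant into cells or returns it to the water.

Count the pollutant together with its conjugates, both in the cells and in the surrounding liquid. Plant cells convert bisphenol A to glycosides, which an assay for the original molecule overlooks. Where conversion is fast, these products can dominate the cellular load. An exporter may then reduce that load substantially while the free compound increases, giving a false impression of uptake.

1. Identify the derivatives by comparing exposed and unexposed control cultures by LC-MS. This also reveals background peaks. Each added hexose contributes 162.053 Da, and isomers may elute separately.
2. Expose engineered and control cultures at the same density, with the same induction treatment. Separate cells from liquid by filtration and freeze both without delay.
3. Extract the cells with acidified methanol. Quantify free and conjugated forms in both fractions, using a glycoside standard for the glycosides. If LC-MS is unavailable, assay before and after β-glucosidase digestion and confirm that hydrolysis is complete.
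4. Convert all values to moles per flask and sum them for cells (C) and liquid (M). Calculate retention as C/(C + M) and recovery as (C + M)/amount added. Resolve any difference in recovery first, since unequal losses can imitate transport.
5. Compare the cultures. Reduced retention with more material in the liquid indicates net export, whereas increased retention with less in the liquid indicates import. A changed ratio of free to conjugated forms at constant retention suggests altered metabolism or compartmentation.

For supporting evidence, compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase. Weaker enrichment suggests that some resides internally. Where silenced plants are available, analyse exposed roots and their exudates, since losing an exporter should decrease release and increase stored conjugates.

Evidence for the misleading rise is limited, and its cause is unproven. Comparing the free pool with C will show whether it occurs in a given culture. Identifying the transported form requires a cell-free system, such as purified protein in liposomes.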